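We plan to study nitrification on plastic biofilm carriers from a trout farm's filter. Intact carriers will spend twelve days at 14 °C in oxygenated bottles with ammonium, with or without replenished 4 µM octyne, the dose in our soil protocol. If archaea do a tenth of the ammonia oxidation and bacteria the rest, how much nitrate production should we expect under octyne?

Any prediction rests on how completely a borrowed off switch works in a new system. Such switches often just turn activity down, and a modest remainder of the dominant contributor can exceed the minor one. Cell biologists meet this with a standard mutation that stops many proteins binding their autophagy partners. In another protein it can leave most binding intact, possibly through adjacent contacts, so function falsely appears independent of binding.

With perfect inhibition you would initially see 10% of the control rate. If bacteria kept a quarter of their activity, you would see about 33%, and credit archaea with triple their share.

In stream sediment, replenished octyne at this dose can leave bacteria substantially active. The cause is unknown, so for your biofilm this is only a suspicion. Test several doses alongside acetylene and no-ammonium controls, measuring both groups' amoA genes on the first and last days. If bacteria increase as nitrate forms under octyne, estimate their remaining activity by fitting the treatments jointly before partitioning.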